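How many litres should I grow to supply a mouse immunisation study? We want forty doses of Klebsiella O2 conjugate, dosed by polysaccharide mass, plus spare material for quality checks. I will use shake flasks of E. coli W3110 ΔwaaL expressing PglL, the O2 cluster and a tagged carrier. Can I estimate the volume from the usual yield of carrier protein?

Protein yield could badly mislead you, because only about a tenth of the carrier may bear sugar in this setup. The host's leftover wbbH-wbbL genes suppress the reaction, and deleting them can bring that to about nine tenths.

Blot induced whole-cell lysate with anti-tag antibody, alongside a culture lacking PglL. On an unsaturated image, divide the upper ladder's signal by all carrier signal. If the ladder dominates, keep your strain. If it is a small share, confirm O2 synthesis, remove the five genes with lambda Red, and compare conversion and sugar recovered per litre with the parent. Flask sugar yield also rises, but support for that is only anecdotal, so budget from your own measurement.

Why would those genes matter in a strain that makes no O-antigen? The cause is unknown. Their enzymes might divert precursors or upset lipid-linked intermediates, or the deletion might change nearby gene expression.

Choose the better strain, then set the volume by dividing the sugar you need, including spare, by its purified conjugate sugar per litre.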